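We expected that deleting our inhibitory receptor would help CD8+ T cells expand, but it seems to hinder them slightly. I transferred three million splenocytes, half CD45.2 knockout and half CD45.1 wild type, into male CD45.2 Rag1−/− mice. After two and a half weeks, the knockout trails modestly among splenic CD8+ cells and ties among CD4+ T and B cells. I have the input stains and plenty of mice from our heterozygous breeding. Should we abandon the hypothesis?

Two wild-type donors do not necessarily tie in this assay. CD45.2 CD8+ cells can end up at one-half to one-tenth the number of their CD45.1 competitors, even when CD4+ T and B cells show no imbalance. A knockout that trails only slightly might thus be outperforming normal CD45.2 cells, and your data cannot yet establish the direction of its effect.

Use your breeding colony to settle this. In each new experiment, test knockouts and their wild-type siblings in parallel against one CD45.1 pool, with matched male hosts, equal doses and a shared harvest day. The range above rests on little evidence and varies too widely to replace those siblings.

Score each recipient by lineage as L = log2(output ratio/input ratio), with CD45.2 in both numerators. Fit L against genotype with experiment as a block, which treats background and gene effects as multiplicative. A knockout-minus-sibling difference whose confidence interval lies above zero supports an advantage, even if both means are negative.

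Verify any advantage by swapping markers, and measure cell numbers, division and death before calling it greater expansion.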